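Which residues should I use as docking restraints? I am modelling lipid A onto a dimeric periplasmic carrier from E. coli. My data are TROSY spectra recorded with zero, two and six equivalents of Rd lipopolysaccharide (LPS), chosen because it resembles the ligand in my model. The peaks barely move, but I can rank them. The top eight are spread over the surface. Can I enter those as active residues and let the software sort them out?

Those eight may be noise, and the software will build a model around them regardless. Rd is a rough LPS, and its poor solubility can leave a true binding site almost empty.

Collect new restraints with purified smooth LPS. Its hydrophilic O-antigen helps disperse the lipid A, which matters more here than resemblance to your model.

Titrate in matched buffer without detergent, from 0.1 to roughly 0.8 mg/mL. Check intensities against the starting spectrum as you go. If a whole domain fades, as can happen around 0.2–0.5 mg/mL, it is probably attached to slowly tumbling micelles. Do not turn those missing peaks into restraints.

Otherwise, compute √(ΔδH² + (0.14ΔδN)²) and keep residues that exceed twice the standard deviation and lie together on the intact dimer, including across its interface. The shifts will probably be small and unsaturated.

To justify docking without O-antigen, add unlabelled carrier to carbon-13-labelled LPS and look for a new upfield acyl methyl signal with unchanged O-antigen signals. That check is valuable because the approach has been little tested across proteins. Even good restraints define only a region, so treat the pose as a hypothesis.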